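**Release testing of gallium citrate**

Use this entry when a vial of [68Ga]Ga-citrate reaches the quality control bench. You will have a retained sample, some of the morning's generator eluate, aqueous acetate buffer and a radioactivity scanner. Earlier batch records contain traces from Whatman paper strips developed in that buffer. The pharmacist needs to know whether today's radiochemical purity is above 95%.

Peaks form as gallium species travel different distances. On paper in acetate, free gallium can appear at both Rf 0.2 and 0.95, overlapping the product and inflating purity.

1. Use iTLC-SG with the acetate buffer, because it separates free gallium (0.1) from product (0.9).
2. Confirm that eluate alone leaves the product region empty, because experience differs among laboratories.
3. Report 100 × counts above Rf 0.5 / total counts, corrected for background and decay.
4. Run another iTLC-SG strip in acid-citrate-dextrose, because only colloid then remains at the origin.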